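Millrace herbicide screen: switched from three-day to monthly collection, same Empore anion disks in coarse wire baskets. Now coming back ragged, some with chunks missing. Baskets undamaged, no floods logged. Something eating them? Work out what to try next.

My best bet is that a month is too long for bare disks. In fast water, Empore anion disks can start losing their integrity after about a week, so keep bare exposures to roughly one to four days and cover them for anything longer. The timing at your site and the mechanism are uncertain, but the disks are soft, with sorbent held in a web of PTFE fibrils, and fluttering against wire or being hit by grit could add to the damage. Snails, shrimps or insect larvae grazing the biofilm are less likely. All of these would leave the baskets undamaged.

1. Examine the damaged disks under a dissecting microscope. Wear at wire contact points suggests rubbing, pitting on the upstream face suggests grit, and scrape trails or scalloped edges suggest grazing. Check the baskets for animals as you lift them.

2. Clamp new disks in smooth, rigid holders, such as Chemcatchers, with full backing and a 0.2 µm PES membrane over the face. This protects against both wear and grazing, whereas bare disks can deteriorate even when clamped. Keep the conditioned disks wet and exclude air beneath the membrane.

3. Fix the holders so that they cannot rattle, with their faces parallel to the flow, clear of the bed and below the lowest water level.

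4. To identify the cause, deploy three extra pairs alongside them: loose disks as now, clamped bare disks, and clamped bare disks behind roughly 0.5 mm stainless mesh. Inspect weekly if possible. If all three deteriorate, suspect the long bare exposure itself. If clamping alone works, movement was responsible. If mesh is also needed, suspect grazers or coarse debris, and use the marks to distinguish them.

5. Check that a month is chemically sensible by comparing a monthly covered disk with the sum of consecutive weekly ones. Even with a membrane, some herbicides can get halfway to equilibrium in about six days, and competing anions, organic matter and fouling may also limit uptake. If the monthly amount is clearly lower, collect about weekly.

The membrane will slow uptake, so you will need sampling rates for that configuration to estimate concentrations. If covered disks still tear, move to a calmer spot or return to three-day exposures once a month, accepting that you will miss some pulses. Treat detections on the ragged disks as qualitative, and don't rely on their non-detects.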